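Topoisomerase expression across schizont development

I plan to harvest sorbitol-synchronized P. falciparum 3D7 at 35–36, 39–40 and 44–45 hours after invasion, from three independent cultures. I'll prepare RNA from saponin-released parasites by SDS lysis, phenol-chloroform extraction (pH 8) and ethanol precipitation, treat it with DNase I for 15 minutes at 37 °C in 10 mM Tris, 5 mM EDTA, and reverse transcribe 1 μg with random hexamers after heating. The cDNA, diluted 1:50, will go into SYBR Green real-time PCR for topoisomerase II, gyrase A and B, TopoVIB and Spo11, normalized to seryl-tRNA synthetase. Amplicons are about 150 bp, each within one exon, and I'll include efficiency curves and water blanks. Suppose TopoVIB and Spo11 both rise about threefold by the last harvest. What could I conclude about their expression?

Let's follow the DNA through this preparation. SDS releases it along with the RNA, and phenol at pH 8 leaves both in the aqueous phase, so ethanol precipitates both. Everything then rests on DNase I, which needs magnesium or manganese and is helped by calcium. Our buffer supplies none of these and contains 5 mM EDTA, so we should expect essentially no digestion.

Would the surviving DNA matter? Each amplicon lies within one exon, so genomic DNA and cDNA give the same product and melt curve. The 1:50 dilution lowers both equally, water blanks stay clean, and efficiency curves can look excellent. We are carrying over much of the genome from multinucleate cells, and TopoVIB and Spo11 are unlikely to be abundant transcripts. DNA could readily match or exceed their cDNA.

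We might hope that normalization rescues us, since pure genomic DNA would give a constant ratio between single-copy genes. But each signal is cDNA plus DNA, and seryl-tRNA synthetase probably has a much larger cDNA share. As schizonts replicate their genomes, DNA per unit of reference transcript can rise severalfold, and any late fall in that transcript adds to the effect. Two weakly expressed genes would then appear to rise together, just as we see. A real induction could also be present, and might even be understated.

So we can't conclude that either transcript rises threefold, or that the two are co-regulated. We should run no-reverse-transcriptase reactions on the existing samples for every gene and stage, expecting substantial amplification. Then we should re-purify the RNA, digest it in a proper magnesium and calcium buffer, add EDTA only afterwards for heat inactivation, and requantify before reverse transcription. If the no-RT signals trail by at least five cycles, roughly 3% contamination or less, and the rise persists, we can report increased transcript abundance relative to the reference.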